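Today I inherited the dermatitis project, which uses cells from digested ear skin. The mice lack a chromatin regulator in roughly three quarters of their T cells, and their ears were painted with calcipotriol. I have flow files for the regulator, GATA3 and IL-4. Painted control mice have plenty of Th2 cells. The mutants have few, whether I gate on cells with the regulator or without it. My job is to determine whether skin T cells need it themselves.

Normally I would treat the undeleted cells as perfect controls and call the defect environmental, but that assumes they received enough signal to respond. Their weakness makes me doubt it. If most T cells cannot supply IL-4 during priming, the intact quarter could fail even though the regulator acts intrinsically.

That mechanism is plausible but thinly tested, so I will genotype sorted protein-positive cells for hidden allele loss. Polarizing cells in culture will not decide things, because added IL-4 could bypass the requirement.

What I really need is more competent neighbors. Mixing CD45.2 mutant marrow equally with CD45.1/CD45.2 control marrow in irradiated CD45.1 hosts should leave 1 − (0.5 × 0.75), or 62.5%, intact. I will wait at least eight weeks before painting, and include control-only chimeras as my benchmark.

Skin can retain host T cells, so I must exclude those before comparing donors' GATA3+ IL-4+ frequencies with a paired test. If controls flourish and regulator-negative cells do not, I will call the defect intrinsic. If both flourish, it was probably environmental. If neither does, I will cut the mutant share.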